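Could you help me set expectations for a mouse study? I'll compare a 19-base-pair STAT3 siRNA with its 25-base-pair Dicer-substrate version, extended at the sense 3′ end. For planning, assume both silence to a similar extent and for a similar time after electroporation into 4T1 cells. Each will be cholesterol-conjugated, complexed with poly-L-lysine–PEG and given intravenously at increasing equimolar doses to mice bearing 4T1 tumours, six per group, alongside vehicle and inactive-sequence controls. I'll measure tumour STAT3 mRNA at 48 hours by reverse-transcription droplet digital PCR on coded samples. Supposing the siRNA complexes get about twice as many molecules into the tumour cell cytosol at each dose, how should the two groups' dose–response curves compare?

The useful starting point is that each duplex can supply one guide strand. If the two forms work equally well once inside, knockdown should follow the number of molecules reaching the cytosol, and equimolar dosing already accounts for their different masses.

One possible complication is that the Dicer substrate might recover its delivery disadvantage through more efficient loading into RISC. It would need to be about twice as potent per molecule to close the gap. Your electroporation assumption argues against that, because it already includes processing and loading in these same cells. A comparison made only at saturating concentrations could conceal a difference, but taking your planning assumption as stated, there is no reason to build one in. Similar duration also makes 48 hours a fair time point.

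Another is that cholesterol could affect the two forms differently, for example by obstructing Dicer. That would have to alter activity substantially to change the prediction. Sense-strand conjugation is generally tolerated, and a tag on the extended 3′ end would leave with the fragment Dicer removes. Assuming that conventional placement, I wouldn't expect a large effect.

Finally, your tumour RNA includes stromal cells and tumour cells the particles never reach. Their STAT3 mRNA will limit the apparent maximum knockdown, but with the same carrier it should limit both groups similarly.

I would expect roughly parallel curves on a log-dose axis, with the siRNA curve shifted about twofold towards lower doses and a similar plateau, if you reach it. The Dicer substrate should need about twice the molar dose for the same knockdown, or roughly 2.5 times the RNA mass. The gap will be clearest at intermediate doses. As a rough illustration, with a simple saturating curve and an 80% ceiling, a dose giving 40% knockdown with the Dicer substrate would give about 53% with the siRNA. Compare fitted half-maximal doses, since differences at individual doses will be modest.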